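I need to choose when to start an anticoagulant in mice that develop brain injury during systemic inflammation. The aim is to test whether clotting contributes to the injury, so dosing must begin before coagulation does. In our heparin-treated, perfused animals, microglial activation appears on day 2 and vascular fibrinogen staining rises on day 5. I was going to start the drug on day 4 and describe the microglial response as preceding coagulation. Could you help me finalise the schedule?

A staining curve like yours arises from whatever remains in the vessels after the blood has been driven out. Lodged thrombi remain, whereas early coagula that circulate, stick briefly or dissolve are probably lost. Day 5 therefore marks detectable stable deposition, and clotting could have begun days before. Dosing on day 4 might then fail simply because it came late, and your proposed order of events could be reversed.

Establish onset without perfusion before fixing the schedule.

1. Assign untreated inflamed mice and healthy controls to live imaging on days 1 to 5, concentrating on the early days. Leave out heparin, which inhibits the process you are timing.
2. At 48 and 24 hours before imaging, inject 100 µL of 1.5 mg/mL green fluorescent fibrinogen into a vein. For the session, outline the plasma with 2% Evans blue, given intraperitoneally at 4 mL/kg.
3. Thin the anaesthetised animal's skull in short, irrigated bouts to prevent heating. Gather two-photon stacks from four to six locations and film for 15–45 minutes.
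4. Keep separate counts of bright travelling coagula, fixed blockages and dark segments lacking flow. Compare with controls at the level of the mouse.
5. Perfuse afterwards and stain for fibrinogen and microglia. If the films show coagula that the sections lack, your histology is missing that phase.
6. Record the first day with excess coagula separately from the first day with retained deposits. If day 1 is positive, look earlier.

Start the drug early enough to be active before the first coagula. Say that microglia respond first only if the live data support it, and even then be cautious, because imaging samples only superficial cortex for short periods. The case for washout is still indirect, which makes the paired check in step 5 worth doing in your own model.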